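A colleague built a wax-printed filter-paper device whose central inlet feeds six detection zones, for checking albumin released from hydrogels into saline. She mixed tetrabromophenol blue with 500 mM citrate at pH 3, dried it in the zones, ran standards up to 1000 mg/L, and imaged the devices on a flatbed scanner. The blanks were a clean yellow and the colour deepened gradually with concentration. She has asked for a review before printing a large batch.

The buffer should be reconsidered before printing. Channels and a scanner do not change the fact that the dye reacts in rewetted cellulose, where the pH need not equal that of the stock. A dipstick-style pH 3 gives an attractive blank, but it can leave the calibration two to three times shallower than pH 4. Her citrate is also stronger than saline samples are likely to need, and may cost up to about half the slope compared with weak buffer.

I recommend the following sequence.

1. Make the reference device with 100 mM citrate at pH 4. Dry the buffer first, then apply and dry 5–10 mM dye. Separate drying tends to give better sensitivity than premixing.

2. Make otherwise identical devices at pH 3 and 5. Run triplicate calibrations on all three in a single session, and scan at 15 minutes with automatic colour correction switched off.

3. Fit the red-channel value against concentration. Compare the slopes, the linear ranges and the detection limits, obtained by multiplying the intercept's standard deviation by 3.3 and dividing by the slope magnitude. Choose on those figures, even if the best device has a greener blank.

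4. At the winning pH, try 10, 100, 250 and 500 mM citrate. The weakest may be more sensitive but lose linearity near the top of the range. Recheck pH after a large change in strength.

5. Compare saline standards with standards made in liquid from protein-free hydrogels. Buffer leaching from a gel could overwhelm the zones and give falsely high readings. If it does, strengthen the citrate or lower the pH, then verify with spiked samples.

The likely gains are approximate and come from limited evidence on backlit paper spots. Her side-by-side calibration will show how much carries over to this device, and she should print the batch from that result.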